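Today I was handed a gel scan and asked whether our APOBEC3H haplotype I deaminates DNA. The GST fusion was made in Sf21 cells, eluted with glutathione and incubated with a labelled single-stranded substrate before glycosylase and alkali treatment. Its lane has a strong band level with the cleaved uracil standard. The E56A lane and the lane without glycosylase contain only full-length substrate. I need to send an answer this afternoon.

Eluates of this insect-cell fusion can read as negative even when the resin-bound enzyme was active. Had the lane been empty, I would have withheld judgement and asked for an assay on freshly washed beads.

But this eluate made product, and the controls tie that product to catalysis by APOBEC3H. There is no false negative to investigate, so I don't need a bead experiment. I'll subtract background, calculate product/(product + remaining substrate) and reply that this preparation deaminates single-stranded DNA.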